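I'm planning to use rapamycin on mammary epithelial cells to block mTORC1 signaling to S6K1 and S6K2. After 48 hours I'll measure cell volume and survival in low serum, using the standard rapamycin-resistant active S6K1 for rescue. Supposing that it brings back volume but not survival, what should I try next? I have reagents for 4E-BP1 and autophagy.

Your drug reaches both members of a kinase pair, while your construct covers only one. Paralogs often specialize, so an effect can persist simply because the enzyme responsible is still blocked. In your experiment that would be S6K2, and moving straight to autophagy could mean abandoning the right family too early. This is a hypothesis for your cells, but it belongs at the front of the queue.

Deplete S6K1 and S6K2 in separate wells, check that neither siRNA lowers the other kinase, and compare volume and survival. Knock down Raptor too, which should reproduce the survival defect if their shared regulator, mTORC1, is responsible. If volume follows S6K1 and survival follows S6K2, try active S6K2 under rapamycin. Turn to your other reagents if verified loss of both kinases leaves survival alone, or restoring both still fails.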